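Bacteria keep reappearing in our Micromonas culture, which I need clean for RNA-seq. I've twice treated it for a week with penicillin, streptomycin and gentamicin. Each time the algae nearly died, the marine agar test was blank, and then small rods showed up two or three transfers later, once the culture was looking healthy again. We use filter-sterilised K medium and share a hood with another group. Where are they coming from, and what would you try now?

Most likely they're survivors, rebounding on exudates as the algae recover. Marine agar misses sparse, antibiotic-suppressed or non-plating bacteria. I'd switch to physical separation:

1. Carry uninoculated K medium through three mock transfers, testing it in marine broth. Growth implicates the hood or medium. Autoclave or 0.1 µm filter the medium, since some bacteria pass 0.2 µm.
2. Flow-sort single cells from a healthy, untreated culture into several 96-well plates, or dilute to 0.5 algal cells per well. If bacteria outnumber algae, first wash gently over a 0.8 µm filter.
3. Grow in modest light for three to four weeks.
4. Screen by SYBR staining and dilute broth through four antibiotic-free transfers, and again at RNA harvest.

If every clone carries bacteria, test antibiotics individually, then re-sort immediately after a tolerated 48-hour pulse.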